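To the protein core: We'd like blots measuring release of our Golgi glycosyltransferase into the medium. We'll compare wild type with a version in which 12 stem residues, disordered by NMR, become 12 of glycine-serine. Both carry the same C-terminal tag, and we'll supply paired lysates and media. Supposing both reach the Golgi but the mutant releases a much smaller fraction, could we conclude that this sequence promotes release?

Unequal expression would be most people's objection, but your paired samples let us report release as a share of total enzyme.

You are relying on one replacement, and that can mislead when it changes a second property whose effects get charged to the first. With stems, the danger arises when a compact helix becomes a flexible chain of far greater reach. A count-matched linker can then lose activity that a half-length one retains, so one has to try several lengths and trust the best.

That requires a compact structure to lose, and your stretch is already disordered. Twelve flexible residues replace twelve, leaving maximum reach unchanged. The result you describe would support a role for that sequence in release. Send the two constructs' samples as planned, and we'll run the standard blots.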